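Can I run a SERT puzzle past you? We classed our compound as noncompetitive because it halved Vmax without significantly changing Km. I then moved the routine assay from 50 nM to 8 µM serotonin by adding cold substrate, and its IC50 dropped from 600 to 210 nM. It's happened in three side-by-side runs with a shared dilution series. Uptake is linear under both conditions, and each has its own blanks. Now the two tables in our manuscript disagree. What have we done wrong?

Probably nothing at the bench. Your compound looks like a mixed inhibitor, perhaps preferring inward-facing SERT. Resting SERT faces outward, but during transport it accumulates facing inward because its potassium-bound return step is slowest, so serotonin increases such an inhibitor's potency. Pure noncompetitive inhibition would leave the IC50 unchanged.

Assuming a Km of 0.5 to 1 µM, your numbers imply apparent inhibition constants near 700 nM for resting transporter and 200 nM at saturating serotonin. Halving Vmax would then lower Km by only about 35%, which is easily missed.

Refit the raw rates globally, comparing mixed and noncompetitive models, and check whether the confidence interval for alpha (about 0.3 here) excludes 1. If that's inconclusive, measure IC50s at five serotonin concentrations from 0.05 to 10 µM, expecting a fall to a plateau. Match preincubation to your saturation assay, since prior serotonin exposure may affect the shift.

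Keep both tables, state their serotonin concentrations, and revise the classification if the fit agrees.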